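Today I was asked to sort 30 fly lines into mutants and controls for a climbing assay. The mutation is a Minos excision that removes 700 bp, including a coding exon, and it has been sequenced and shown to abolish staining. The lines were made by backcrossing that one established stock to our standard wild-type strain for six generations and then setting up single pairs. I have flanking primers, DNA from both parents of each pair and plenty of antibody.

Do I need to stain all 30 before trusting a gel? That matters with fresh excisions, where each line comes from a separate transposase-induced event. One of those can give a normal band and have intact exons yet lack protein because of a lesion elsewhere in the locus, so it can't be discarded or used as a control on size alone.

These lines, though, come from backcrossing one characterized allele. Nothing was mobilized in making them. The short product marks the known deletion, and the full-length product comes from our wild-type strain's copy, which never carried the element. There are no unexamined excision events hiding behind the normal bands.

Ordinary PCR genotyping is therefore the right tool. I will run both parents of each pair, with the mutant stock, the wild-type strain, a known heterozygote and a water blank. Pairs showing only the short band give mutant lines, and pairs showing only the long band give controls. For the others, I will set up new pairs from the offspring and genotype again. Then I can start the climbing assay.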